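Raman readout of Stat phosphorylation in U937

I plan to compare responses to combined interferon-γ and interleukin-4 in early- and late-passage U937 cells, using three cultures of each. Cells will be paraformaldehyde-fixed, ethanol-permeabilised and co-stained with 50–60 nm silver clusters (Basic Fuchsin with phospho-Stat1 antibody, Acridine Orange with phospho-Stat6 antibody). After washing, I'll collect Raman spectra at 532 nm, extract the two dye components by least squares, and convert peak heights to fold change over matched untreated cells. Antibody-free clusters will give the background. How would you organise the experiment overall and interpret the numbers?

The labels could be confused if their spectra were nearly identical, but these dyes have distinct patterns of narrow peaks that least squares separates well. The antibodies also bind different proteins, so appreciable competition is unlikely.

Process all six cultures together, splitting each into untreated and cytokine-treated portions (about 15 minutes), each with an antibody-free control. Keep acquisition settings constant, fit against each cluster's pure spectrum, and average many cells per sample. Subtract background, calculate treated/untreated ratios, and compare log ratios between passages, with three replicates each.

Read Basic Fuchsin fold change as Stat1 phosphorylation and Acridine Orange as Stat6. Both should rise, and a smaller late-passage ratio with similar baselines indicates a weaker response.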